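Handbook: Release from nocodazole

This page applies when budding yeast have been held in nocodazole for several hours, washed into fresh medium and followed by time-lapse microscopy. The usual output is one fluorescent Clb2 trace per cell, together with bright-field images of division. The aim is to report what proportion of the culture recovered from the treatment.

These traces arise from a race between reattachment, which can take an hour, and premature APC/C activation, called slippage. Both end in Clb2 loss, and slippage can account for over half of exits even without the drug.

1. Record Mad2-GFP with Clb2-mCherry, starting in G1, because neither a long wait nor a completed division proves checkpoint satisfaction.
2. Mark where smoothed Clb2 starts falling steadily, since this dates APC/C activation. List arrested cells and those losing under half within 90 minutes separately.
3. Deconvolve, maximum-project and Laplacian-of-Gaussian filter the Mad2 stacks to emphasize foci. Take the maximum per cell.
4. Draw a threshold at 1.1 times the largest G1 value, which represents unlocalized Mad2. Try neighbouring thresholds to test robustness.
5. Classify each cell at the marked onset, because a focus can vanish later. Above threshold means slippage, and below means satisfaction. This step matters most.
6. Report your own fractions, as they may vary with protocol. If Mad2 was not imaged, write "onset of Clb2 degradation; attachment is unknown and slippage may predominate."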